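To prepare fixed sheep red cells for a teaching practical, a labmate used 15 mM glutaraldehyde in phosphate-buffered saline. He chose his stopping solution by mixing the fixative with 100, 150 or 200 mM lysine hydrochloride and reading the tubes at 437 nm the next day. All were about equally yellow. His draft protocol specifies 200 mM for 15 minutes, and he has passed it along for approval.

The draft needs a rate measurement, because equal color after a day says nothing about the first 15 minutes. Raising lysine hydrochloride also raises salt, which can slow the reaction, so his strongest solution could be his slowest.

He should repeat the test without cells, in replicate, at 20, 50, 100, 150 and 200 mM, keeping pH and temperature at their working values. A further tube should contain 50 mM plus an extra 150 mM NaCl. If that tube lags behind plain 50 mM, salt matters, although this cannot separate chloride from ionic strength generally.

He should collect blanked readings every five minutes for half an hour and again at one and 24 hours. Dividing each by the high doses' shared final absorbance gives apparent conversion. The dose that is furthest along at 15 minutes belongs in the protocol, followed by a wash and a check that cell shape remains stable.

About 50 mM is a tentative optimum for dilute buffer, and his saline may shift it. Yellowing is also only a proxy, so any disagreement with a direct aldehyde assay should be settled in the assay's favor.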